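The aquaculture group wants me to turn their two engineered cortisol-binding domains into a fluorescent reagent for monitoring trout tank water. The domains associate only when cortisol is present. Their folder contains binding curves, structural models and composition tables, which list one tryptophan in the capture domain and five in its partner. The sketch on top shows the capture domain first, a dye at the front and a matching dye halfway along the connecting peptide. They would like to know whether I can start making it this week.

Five tryptophans against one is what catches my eye, because the sketch puts the likely quencher far along the chain from the N-terminal dye. Tryptophan quenching needs close contact. If the models show those residues are accessible, the partner should go first.

I will also remove the middle dye. That habit comes from antibody sensors, and here it may add dye-to-dye quenching that cortisol never relieves, reducing the response.

My version will have one N-terminal ATTO520, about eight flexible residues, the partner, about fifteen flexible residues, the capture domain and a C-terminal purification tag.

I will read equal amounts with solvent only (F0), with saturating cortisol (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). An Fden/F0 near one means I should change or move the dye. A large ratio with a small (Fsat − F0)/(Fden − F0) means I should improve release. A titration with a four-parameter logistic fit comes next.

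This guidance derives from just one other pair, so I will check the reverse order too.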